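It is easy to dismiss a cysteine mutant of the enzyme AMPK as misfolded when it responds poorly to an activating drug. Yet this bacterially made protein works. It has also lost a phosphate that supports the drug pocket, possibly because cysteine oxidation normally prompts self-phosphorylation.

Likewise, mutating a bacterial small RNA can sever contacts with two sites on its target message. Mending just one may restore nothing, so genuine pairing is rejected. Each experiment contains a second, uncounted loss.

Exercise.

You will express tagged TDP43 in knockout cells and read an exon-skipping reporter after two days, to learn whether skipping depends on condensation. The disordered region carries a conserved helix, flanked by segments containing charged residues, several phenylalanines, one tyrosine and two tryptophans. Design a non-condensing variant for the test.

Solution. Removing all flanking aromatics stops condensation, but invites an uncounted loss like the phosphate or the second contact. Splicing would fail, and condensation would falsely appear necessary. Here the remedy is to avoid that loss, since no kinase treatment or matching target change is on offer.

The residues to protect are the two tryptophans. Exon skipping relies on them even with a normal helix, while droplet formation does not. Change only the phenylalanines of the disordered segments to serine, retaining tryptophans, tyrosine and helix. This variant fails to condense but keeps most skipping activity. Assay it beside wild type and a domain deletion, comparing cells with equal tag signal.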